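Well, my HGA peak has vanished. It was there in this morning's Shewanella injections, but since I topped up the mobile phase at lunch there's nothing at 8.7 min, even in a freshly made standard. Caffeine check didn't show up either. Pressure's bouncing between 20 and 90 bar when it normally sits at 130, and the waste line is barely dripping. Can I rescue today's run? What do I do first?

You've most likely got air in the pump from the top-up, and today's run should be rescuable. With so little flow, neither HGA nor caffeine is reaching the detector on time.

Stop the sequence and put the samples somewhere cold and dark. Check that the inlet filter is submerged and the cap can vent. Open the purge valve and purge each channel in use with degassed mobile phase at 3 to 5 mL/min for five minutes, until no bubbles remain. If nothing draws, pull solvent through with a syringe. Return to normal flow before closing the valve.

If pressure still swings, suspect a stuck check valve. With the purge valve open, flush with water, isopropanol, water again and then mobile phase. Also check for wet fittings, and try briefly without the inlet filter in case it's blocked. If none of that helps, swap the check valve.

Once you have a steady 130 bar, run your strongest method solvent to clear the stalled injections, then equilibrate for 15 to 20 minutes. Inject a blank, caffeine and fresh HGA. If retention and area match this morning's, rerun everything since lunch. If retention has shifted, remake the mobile phase.

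Should the repair drag on, acidify the cell-free samples to about pH 3 and freeze them, since HGA oxidises while it waits.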